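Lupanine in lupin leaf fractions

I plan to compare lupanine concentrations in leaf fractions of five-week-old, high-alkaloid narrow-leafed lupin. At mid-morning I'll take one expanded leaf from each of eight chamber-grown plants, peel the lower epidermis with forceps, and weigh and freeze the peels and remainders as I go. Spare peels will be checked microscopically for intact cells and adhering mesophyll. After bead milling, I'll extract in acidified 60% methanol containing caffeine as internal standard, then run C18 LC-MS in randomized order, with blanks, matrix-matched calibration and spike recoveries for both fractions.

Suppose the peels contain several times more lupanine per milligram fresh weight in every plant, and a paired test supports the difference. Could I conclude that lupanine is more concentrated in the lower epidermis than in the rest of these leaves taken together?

Because your calibration and spike recoveries only vouch for what happens from extraction onward, the place to look for a hidden error is between peeling and weighing. A thin peel loses water faster than the remaining leaf, which would raise its lupanine per milligram in every plant while leaving the analytical checks perfect. However, creating a threefold difference from equal concentrations would require losing about two thirds of the peel's mass. As a rough estimate, that takes several minutes or longer in room air and would leave visibly shriveled tissue. Since you weigh and freeze as you go, drying could inflate the ratio modestly but is unlikely to explain it.

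Peeling can also move sap between fractions. Ruptured epidermal cells would lose lupanine to the remainder, reducing the contrast, while mesophyll sap or adhering cells would pull the peel toward the mesophyll concentration. Neither readily produces severalfold enrichment, and your spare peels will show whether damage or carryover is extensive. Wound-induced synthesis should be far too slow to matter against the existing pool in a high-alkaloid plant.

Ion suppression is probably stronger in the green remainder, and caffeine will not track lupanine perfectly because their chemistry and retention differ. Matrix-matched calibration and recoveries for both fractions address that directly. Spikes cannot prove release from intact cells, but bead milling in acidified aqueous methanol should extract this soluble alkaloid well from both tissues.

The remainder also contains the upper epidermis and veins, either of which might be rich in lupanine. That would complicate a comparison with mesophyll alone, but your claim concerns the rest of the leaf taken together, which is exactly what you measure.

Yes, you could conclude that lupanine is more concentrated per unit fresh weight in the lower epidermis of these leaves. I am fairly confident that the remaining risks are too small to create a consistent severalfold difference, and I would go ahead as planned.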